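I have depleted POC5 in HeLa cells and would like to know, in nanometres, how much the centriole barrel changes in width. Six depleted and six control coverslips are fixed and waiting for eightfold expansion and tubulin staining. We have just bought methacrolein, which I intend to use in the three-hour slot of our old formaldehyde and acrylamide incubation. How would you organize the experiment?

Shorten that slot to eight minutes. Methacrolein works best at around 7–10 minutes, and your old timing would leave barrels expanded nearer fivefold than eightfold. Controls may not cancel the error, since depleted centrioles could respond differently.

1. Handle coverslips in control and depleted pairs, using 0.1% (v/v) at 37 °C. Drifting to 20 minutes takes roughly 15% off the width and could mimic a phenotype.
2. Transfer straight into PBS for three 5-minute washes.
3. Only then embed, for an hour at 37 °C, using PBS with 10% acrylamide, 12% dimethylacrylamide, 34% sodium acrylate, 0.0001% bisacrylamide, 1% NaCl and 0.15% each of TEMED and APS.
4. Incubate in 50 mM Tris (pH 6.8), 200 mM SDS and 200 mM NaCl for 90 minutes at 85 °C, then wash, expand, stain and re-expand.
5. For about 20 end-on controls measured at mid-barrel, check that expanded width divided by independently determined native tubulin width equals the gel factor.

The optimum is only lightly documented. If your check fails, bracket it with 3, 7, 10 and 20 minutes.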